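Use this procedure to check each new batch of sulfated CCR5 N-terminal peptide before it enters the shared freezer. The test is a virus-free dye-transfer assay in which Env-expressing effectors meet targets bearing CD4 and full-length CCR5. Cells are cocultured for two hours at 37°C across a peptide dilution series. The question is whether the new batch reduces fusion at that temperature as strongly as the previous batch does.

A hasty reading would blame low fusion on insufficient assembly time. That concern arises when truncated CCR5 depends on peptide, and calls for peptide throughout a two-hour hold near 27°C. These receptors have their own N-terminus, so proceed normally.

1. Coculture directly at 37°C, because no peptide-dependent engagement needs a head start.
2. Run both batches and vehicle together, so they share the same cells.
3. Calculate inhibition as 100 × (1 − fused fraction with peptide / fused fraction with vehicle), and compare the curves to judge potency.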